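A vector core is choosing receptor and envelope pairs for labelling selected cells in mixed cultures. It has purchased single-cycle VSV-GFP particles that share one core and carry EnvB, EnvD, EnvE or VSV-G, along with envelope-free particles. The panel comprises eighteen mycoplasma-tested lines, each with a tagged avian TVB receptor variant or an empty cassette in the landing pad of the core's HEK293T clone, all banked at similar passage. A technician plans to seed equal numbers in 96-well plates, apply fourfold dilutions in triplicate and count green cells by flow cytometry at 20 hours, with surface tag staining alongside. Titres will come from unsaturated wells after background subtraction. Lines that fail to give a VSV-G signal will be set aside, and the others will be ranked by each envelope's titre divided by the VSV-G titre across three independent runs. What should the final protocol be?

A line could give few green cells because its receptor works poorly with an envelope, or because the cells are sparse, unhealthy or poor at supporting VSV expression. The latter deserves some thought, since TVB belongs to the death receptor family and some variants might stress their hosts. However, the particles share one core, and VSV-G enters independently of TVB, so a general defect should lower both titres and largely cancel in the ratio. A common parental clone, a fixed landing pad and similar passage make large differences unlikely anyway. Setting aside lines with no VSV-G signal discards only cultures whose negative results could not be interpreted.

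False positives could come from residual VSV-G carried over during particle production, or from entry that does not require TVB. The envelope-free particles reveal nonspecific background, while the empty-cassette line tests each envelope stock for receptor-independent infection. Spread between cells should not inflate the counts because the particles are single-cycle, and using unsaturated wells limits undercounting from multiple infections.

A variant might also rank low because little of it reaches the surface, even though it binds well. The parallel tag staining should expose that, and for labelling purposes the performance of the receptor as expressed is what matters. Stock potency will affect comparisons between envelopes, but it is constant across lines for any one envelope, so the receptor rankings and patterns of cross-reactivity should hold.

The protocol should go ahead as written, with triplicate fourfold dilutions, flow cytometry and tag staining at 20 hours, and background-subtracted titres normalised to VSV-G over three runs. Those data are very likely to be sufficient for choosing pairs that combine strong entry through the intended receptor with little entry through the others.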